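After a long drink, urine osmolality, a measure of total dissolved material, may fall to a quarter of its earlier value. Analysts divide metabolite concentrations by it to allow for dilution. A background signal that never diluted then appears to have risen fourfold.

A mass spectrometrist can be misled similarly when detecting chlorine through its reaction with lead-containing ions. Phosphorus depletes those ions more than it weakens the chlorine signal, probably because the resulting lead phosphate ions still react. Dividing by the depleted ions overstates chlorine. In each case, the apparent increase comes from a fall in the reference.

**Worked case**

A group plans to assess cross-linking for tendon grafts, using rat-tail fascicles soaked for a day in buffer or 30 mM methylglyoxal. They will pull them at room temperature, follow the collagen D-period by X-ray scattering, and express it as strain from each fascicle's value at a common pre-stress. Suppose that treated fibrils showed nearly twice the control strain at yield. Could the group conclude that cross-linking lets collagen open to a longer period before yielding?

Strain is another quantity reported against a reference, and this reference is taken after treatment. Anything that lowers it raises the result, even with the endpoint unmoved. The starting period, D₀, corresponds to osmolality or the lead ions, and methylglyoxal to the drink or the phosphorus.

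Analogy cannot tell us whether D₀ falls, but under these conditions it does, by 1–2 nm. Native fibrils extend only about 2.4 nm before yield, so most or all of the apparent gain could be recovered shortening. The conclusion would not follow.

Whereas the urine analyst can just omit the division, D − D₀ still contains the offset. The group should compare D₀ first and, if it differs, compare absolute D at yield and stiffness in MPa/nm, giving percentages alongside. With Δ meaning treated minus control, they should report Δextension = ΔD_yield − ΔD₀, with a confidence interval for each term, and claim a longer period only if ΔD_yield is convincingly positive.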